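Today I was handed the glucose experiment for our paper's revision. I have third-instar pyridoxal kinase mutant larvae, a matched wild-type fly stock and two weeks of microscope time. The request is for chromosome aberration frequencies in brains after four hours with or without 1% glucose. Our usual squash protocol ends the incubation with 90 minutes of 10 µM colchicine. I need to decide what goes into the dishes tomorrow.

I will add 1.7 mM tyrosine to every dish from time zero. Otherwise, about 40% of dividing mutant cells in glucose will still have spindles after colchicine, and my matched handling will conceal unmatched arrest. Tyrosine should bring that down by half or so. Pyridoxal phosphate is tempting because it helps arrest too, but it would suppress the breaks I need to count. Tyrosine seems to leave those alone. Support for that is modest, so I will score an extra mutant glucose dish without it, and check spindles by tubulin staining.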